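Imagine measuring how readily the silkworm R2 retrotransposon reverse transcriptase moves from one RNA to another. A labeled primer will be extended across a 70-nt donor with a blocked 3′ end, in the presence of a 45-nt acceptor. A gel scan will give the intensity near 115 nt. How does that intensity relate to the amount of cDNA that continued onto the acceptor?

Most people would equate the two. But every labeled cDNA of that size contributes, so intensity I = A + B, where A contains acceptor sequence and B does not. With the Ll.LtrB enzyme, B includes donor-to-donor products despite an amino block. For R2 under these conditions, that remains a possibility to test.

Omitting the acceptor forces A to zero, so run that reaction alongside. If its signal near 115 nt is negligible, take A ≈ I. Otherwise, sequence the complete reaction's band or, since B cannot be negative, report A ≤ I.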